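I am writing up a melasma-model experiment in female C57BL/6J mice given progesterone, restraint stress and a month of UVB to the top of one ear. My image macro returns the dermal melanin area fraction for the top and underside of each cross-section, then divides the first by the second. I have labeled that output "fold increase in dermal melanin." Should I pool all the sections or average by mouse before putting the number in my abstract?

Average by mouse, but change the denominator first, since that matters more. Under this kind of regimen the underside can lose dermal melanin as the top gains it, with little change overall. If baselines are equal and the total is conserved, a top-to-underside ratio R means a real fold change of 2R/(1 + R). An apparent fourfold increase would be just 1.6-fold.

That formula only illustrates the bias. The observations behind it come from one laboratory and exact conservation is unproven, so you need matched, sham-irradiated animals. The opposite ear cannot replace them, because systemic treatment can darken it. To isolate UVB's contribution, give the shams progesterone and restraint too.

Stain the groups together, use a common threshold, and have the macro export dermal melanin area per millimeter of ear length so that the faces can be added. Report treated over sham for the top, the underside and their sum, each with a confidence interval. Look at the underside result to see whether your reference fell. Write "net increase" only if the sum rose. If you cannot obtain shams, relabel your output "asymmetry between faces."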